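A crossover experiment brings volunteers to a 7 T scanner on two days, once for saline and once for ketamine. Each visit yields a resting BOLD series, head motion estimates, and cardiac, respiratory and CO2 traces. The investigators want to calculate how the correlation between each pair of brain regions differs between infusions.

Write a region's signal as y = s + p + a, where s is neural, p is noise explained by recordings, and a is other structured artefact. Ideal physiological regression leaves s + a.

Suppose two regions have unit neural variance, neural correlation ρ, and a common, independent artefact of variance v. Their covariance is ρ + v, so

r = (ρ + v)/(1 + v).

Thus r can rise while ρ falls, provided ketamine raises v enough. This shows how mostly increases after physiological or tissue regression can become mostly decreases once a is removed.

Because a has spatial structure, spatial independent component analysis (ICA) can estimate it in each run. ICA misses global noise, so regress its inspected noise time courses jointly with physiology and 24 motion terms. Compare against physiology-only, tissue-only and ICA-only models, each including motion, testing atanh(r_ketamine) − atanh(r_saline) with false discovery rate correction.

Every regressor also costs a degree of freedom. Therefore add phase-randomised ICA and physiological regressors (|r| < 0.1 with their originals) to the tissue model. A matching reversal suggests nonspecific loss.

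Nothing here guarantees that ICA spares s, so report all models and call only their agreements robust.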